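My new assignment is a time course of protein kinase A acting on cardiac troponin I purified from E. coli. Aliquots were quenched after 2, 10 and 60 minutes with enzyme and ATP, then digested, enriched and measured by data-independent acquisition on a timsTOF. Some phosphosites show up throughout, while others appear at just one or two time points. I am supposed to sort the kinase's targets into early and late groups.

Every aliquot contained kinase, so nothing here shows what troponin gives without it. Bacterially produced substrate can yield phosphosites of its own, and these drift in and out of detection. A persistent one would look like an early target, while one that happened to surface at 60 minutes would look late. Confident identification cannot settle either case.

I will repeat the course with one substrate batch, using at least three reactions with kinase and three with ATP alone, sampled at matching times. Everything gets β-casein before digestion, followed by the same enrichment, acquisition and search, with controls injected first.

For each phosphopeptide I will extract fragment-ion areas from every run, including those where the software reported no identification, and normalise to the spike. Only sites that climb reproducibly above their time-matched controls, beyond replicate scatter, get sorted by timing.

Other groups' experience of this background is inconsistent, so I need to see what our preparation does. If the replicated controls show no signal, I can assign reproducible sites directly to the kinase preparation.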